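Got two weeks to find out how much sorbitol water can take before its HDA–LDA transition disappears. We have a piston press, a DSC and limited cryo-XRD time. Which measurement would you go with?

I'd use the DSC, since it is fast, but follow the glass transitions as well as the exotherm. A concentrated glass can release heat and shift its halo just by relaxing, so those signs can overstate the limit.

- In week one, prepare 0 to 60 wt % sorbitol in 10% steps, plus a 70% reference. Vitrify by cooling to 77 K as fast as possible under about 0.3 to 0.5 GPa. Dilute ones may need emulsifying, and pure-water HDA from ice compressed to 1.6 GPa makes a handy control. To expose the dense glass transition, try warming to 175 K at 1.9 GPa, decompressing at 140 K to 0.15 GPa and quenching.
- Load 10 to 20 mg under liquid nitrogen and scan from about 95 K at 30 K/min, in triplicate. Stop before crystallization, anneal near 128 K for 30 minutes, cool and rescan. Plot the exotherm area per gram of water against concentration, and find where the first scan loses its separate, lower glass transition. The same large step in both scans suggests relaxation.
- In week two, fill in around that boundary in 2 to 3% steps. This test may not hold for every solute or preparation, so check samples on either side by XRD every 2 K. They should start amorphous. Coexisting halos between about 30° and 24° (Cu Kα) support a transition, while smooth drift favours relaxation, though broad halos can mimic drift.

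Avoid freezing at ambient pressure first. Ice separates out and then amorphizes in the press, so you would see nearly pure water's transition regardless of the sorbitol content.

If the exotherm merges with crystallization, try piston displacement during decompression at around 140 K, subtracting a blank. That also tests reversibility, though relaxation can give a broad step too. Expect a gradual fade either way, so set your detection threshold beforehand and report a range.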